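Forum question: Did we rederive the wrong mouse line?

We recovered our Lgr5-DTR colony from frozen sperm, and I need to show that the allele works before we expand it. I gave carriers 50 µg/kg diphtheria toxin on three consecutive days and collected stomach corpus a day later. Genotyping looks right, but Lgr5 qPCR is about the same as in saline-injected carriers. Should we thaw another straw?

Best answer: Stain sections before giving up on these mice. Chief cells can be nearly gone on that schedule while Lgr5 mRNA holds steady, apparently because remaining gland and isthmus cells make more. That also confounds in situ hybridization. Immunostain for gastric intrinsic factor (GIF), count positive cells per vertically cut gland, and calculate 1 − (treated count ÷ saline mean). Near-total basal loss, confirmed histologically, means the allele works. Evidence for this Lgr5 behavior is limited and labs disagree, so compare both readouts in your colony.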